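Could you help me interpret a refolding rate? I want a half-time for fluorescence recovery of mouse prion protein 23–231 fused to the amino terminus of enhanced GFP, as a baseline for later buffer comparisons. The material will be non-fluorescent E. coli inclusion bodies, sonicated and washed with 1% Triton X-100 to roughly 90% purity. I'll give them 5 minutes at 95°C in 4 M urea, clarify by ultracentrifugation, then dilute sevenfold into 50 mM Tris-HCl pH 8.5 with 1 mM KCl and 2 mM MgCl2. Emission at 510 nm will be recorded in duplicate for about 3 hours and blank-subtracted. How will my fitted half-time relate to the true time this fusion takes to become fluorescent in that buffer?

EGFP becomes fluorescent by folding its barrel and then forming its chromophore through cyclization, dehydration and oxidation. Protein from non-fluorescent inclusion bodies has generally never made that chromophore, so it must complete both stages after dilution, here into about 0.6 M residual urea. Oxidation is slow, and the overall process typically takes roughly tens of minutes to an hour or more.

Could the fusion be clipped, so that you end up timing free GFP? That would require an active protease to cut a substantial share of the molecules within three hours. Washing removes most soluble proteases, and five minutes at 95°C in urea should inactivate nearly all the remaining activity. The diluted sample is in a simple buffer with no lysate added, so appreciable cleavage is unlikely.

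Your fitted half-time should therefore be a good estimate of the time this fusion takes to become fluorescent in that buffer. Expect a short lag followed by a rise toward a plateau. Time it from the moment of dilution, allow for the lag, and fit the plateau as a parameter, since the curve may still be climbing at three hours. The value describes EGFP folding plus chromophore maturation among the molecules that successfully recover, while the amplitude reflects how many do. With temperature and protein concentration held constant, it is a sound baseline for your buffer comparisons.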